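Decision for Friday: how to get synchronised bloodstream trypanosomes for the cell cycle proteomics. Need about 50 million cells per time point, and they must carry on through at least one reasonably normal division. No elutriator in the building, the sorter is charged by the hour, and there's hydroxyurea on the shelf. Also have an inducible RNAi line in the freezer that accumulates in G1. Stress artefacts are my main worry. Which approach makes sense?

With stress as your main worry, I'd try to borrow an elutriator elsewhere. Counterflow elutriation gives drug-free G1 bloodstream cells that carry on through a reasonably synchronous cycle. Take a starter culture and grow it there, since transporting dense cells would undo the benefit. Only a fraction of the input is recovered, so plan on litres of culture at no more than about 1 million per ml, and run a pilot for yield.

If it has to be done in your building, use hydroxyurea. About 10 micrograms per ml for six hours is the usual starting point for bloodstream forms. Wash twice in warm medium, release at around 500,000 per ml and sample every hour or so for eight to ten hours. That means roughly 100 ml per time point, plus an allowance for losses. It scales easily and the cells do divide, but they are released from S phase into G2, and replication stress will affect the proteome. Include asynchronous cells given the same washes, and a sample taken at the end of the block, with at least three biological replicates. Those controls help flag artefacts but cannot fully separate them from real S phase changes.

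I wouldn't use the RNAi line. Recovery depends on the dsRNA decaying and the protein being remade, so release is likely to be slow and uneven, with knockdown effects on top. Titrating doxycycline to the lowest fully arresting dose, starting around 0.3 ng per ml, limits carryover after washout, but even then regrowth may take a day and come from only a minority of cells.

The sorter is best kept for validation. Collecting 50 million cells takes hours per sample, and live DNA dyes and sorting can impair later division. However, sorting fixed, untreated cells into G1, S and G2/M is a good independent check on your hits. It could even be the main experiment if you can drop the division requirement and your proteomics facility accepts a few million cells.

Before Friday, ask about an elutriator and run a small hydroxyurea pilot, following DNA content, DAPI kinetoplast and nucleus counts, and cell numbers. You want a clear peak that moves through division and a near doubling in number.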